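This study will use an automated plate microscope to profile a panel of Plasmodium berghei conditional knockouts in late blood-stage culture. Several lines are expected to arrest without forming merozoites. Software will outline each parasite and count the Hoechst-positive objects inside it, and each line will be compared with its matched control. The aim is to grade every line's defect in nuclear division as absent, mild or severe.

The software output will be recorded as "Hoechst foci" and will not set the grade alone. In the arrested pbsip2 conditional knockout, more than ten foci can appear in over a third of schizonts, although Giemsa shows more than ten nuclei in just a few percent. A similar gap in our lines would let a defect that is severe on smears pass as mild, so we will check for it.

Every culture will supply a Giemsa thin smear when its plate is imaged. Readers blind to genotype will count nuclei and note merozoite formation separately, starting with 100 schizonts per condition in each of three independent experiments. Both readouts will use bins of 2–5, 6–10 and more than 10, and mutants will be compared with controls within each readout.

Segmented controls must give matching counts, and any mismatch there will prompt correction of the software settings or manual scoring. Both distributions will be reported for every line. Lines whose counts disagree only in unsegmented schizonts will be graded after envelope labeling or electron microscopy shows whether their foci occupy separate nuclei.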